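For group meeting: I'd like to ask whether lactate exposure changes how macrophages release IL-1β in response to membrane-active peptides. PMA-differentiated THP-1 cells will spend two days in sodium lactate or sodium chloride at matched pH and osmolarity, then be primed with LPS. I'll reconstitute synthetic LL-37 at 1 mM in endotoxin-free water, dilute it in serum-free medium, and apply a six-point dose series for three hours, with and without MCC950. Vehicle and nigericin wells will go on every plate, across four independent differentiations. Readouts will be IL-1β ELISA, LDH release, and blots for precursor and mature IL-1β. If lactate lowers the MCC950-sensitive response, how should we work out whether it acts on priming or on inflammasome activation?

A smaller MCC950-sensitive response could mean less precursor to cleave, less NLRP3 available, or a weaker trigger, and released IL-1β would fall in every case. Salt and acidity are poor explanations because we have matched them. LL-37 can neutralise LPS, but it arrives after priming, and serum-free dosing avoids serum binding. Lysis could spill precursor that the ELISA detects, but the blots distinguish that from mature cytokine.

What we would be taking for granted is that LL-37 delivers the same insult to both groups. Two days in lactate might alter membrane composition, so that the peptide permeabilises cells less readily and causes less potassium loss, with the inflammasome itself unchanged. That is only a possibility, but our design can already speak to it. LDH release with MCC950 present gives a rough measure of direct damage, and nigericin bypasses the peptide's interaction with the membrane. An unchanged nigericin response is only suggestive, though, since a saturating dose could hide a modest defect.

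The larger gap is timing. Lysates collected after three hours of peptide reflect both what the cells made and what they lost, so they cannot tell us how well priming worked. Normalising secretion to those lysates could mislead us in either direction. We also need to see activation without relying on the supply of IL-1β precursor.

So we keep the design, adding sister wells harvested at the end of priming to blot for pro-IL-1β and NLRP3, and probing the challenge supernatants for cleaved caspase-1. Less precursor with intact caspase-1 cleavage would indicate priming. Equal starting proteins with reduced cleavage would favour activation, at a shared step if nigericin is also affected, or at the membrane if only LL-37 is affected and direct damage falls. If NLRP3 and cleavage both drop, we report a priming effect and leave an additional activation effect open.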